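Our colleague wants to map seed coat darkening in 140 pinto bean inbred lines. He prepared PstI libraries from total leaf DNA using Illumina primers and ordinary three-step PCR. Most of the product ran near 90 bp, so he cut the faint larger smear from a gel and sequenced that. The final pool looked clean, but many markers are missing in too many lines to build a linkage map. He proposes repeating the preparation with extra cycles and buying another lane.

The preparation needs correcting before he pays for more reads. The short product is probably amplified from bean mitochondrial DNA, apparently because the long primers bind imperfect sites there. It competes with genuine fragments during PCR and may have contributed to the missing genotypes. The gel concealed it, and extra cycles would favor short molecules further.

He should restart with a few lines. Ground frozen leaf goes into 100 mM Tris-HCl at pH 8, 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. After 10 minutes at 200 g, he should pour off the released organelle DNA and extract the pelleted nuclei.

With primers long enough for 72°C annealing, he should denature for 2 minutes at 95°C, alternate 20 seconds at 95°C with 20 seconds at 72°C about 24 times, and extend for 5 minutes at 72°C.

Water and lambda controls should lack the peak, or reagents need attention. Once unselected traces show a diminished peak and a healthy smear, he can remake the population, select 200 to 500 bp, sequence and reassess missingness before mapping.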